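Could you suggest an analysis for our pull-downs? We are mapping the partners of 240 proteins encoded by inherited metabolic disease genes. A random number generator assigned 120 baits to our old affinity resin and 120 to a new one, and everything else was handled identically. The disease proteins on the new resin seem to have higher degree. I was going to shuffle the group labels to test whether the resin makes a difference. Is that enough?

Yes, go ahead. Controls matched for function are needed when membership of a gene set is tied to biological role, as when disease genes are compared with the rest of the genome. Your groups were assigned at random, so their functions differ only by chance, which shuffling already accounts for.

Count each bait's partners from its own pull-down and calculate the difference in group medians. Reassign the labels 10,000 times, keeping 120 per group, and take p as the fraction of absolute differences at least as large as yours. Report the effect with an interval.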